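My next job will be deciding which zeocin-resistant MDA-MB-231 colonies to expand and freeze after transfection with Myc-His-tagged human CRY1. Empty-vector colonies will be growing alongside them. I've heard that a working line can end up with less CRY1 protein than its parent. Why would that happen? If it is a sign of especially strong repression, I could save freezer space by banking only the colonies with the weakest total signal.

Nobody has established why. Total protein can indeed drop in these cells while CRY1 mRNA is up over tenfold and targets are repressed. CRY1 represses CLOCK-BMAL1, and such a line has less PER1, PER2 and endogenous CRY1, but reduced transcription alone can't explain scarce protein with so much message. Losing PER might destabilize CRY1 and make the remainder a stronger repressor. Alternatively, the clone might simply have begun with little CRY1 and low clock output.

So a weak total earns a colony no preference, and it is no reason to throw one out either.

I'll first try expanding every colony whose CRY1 blot shows the slower tagged band, however faint. With equal loading and actin normalization, I'll record both bands and their sum. Next I'll measure DBP mRNA in several independent colonies and several empty-vector ones, all in the same culture format, to tell a transgene effect from colony-to-colony differences. The freezer space goes to the tagged colonies that lower DBP most reproducibly beyond the control spread, and to the controls.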